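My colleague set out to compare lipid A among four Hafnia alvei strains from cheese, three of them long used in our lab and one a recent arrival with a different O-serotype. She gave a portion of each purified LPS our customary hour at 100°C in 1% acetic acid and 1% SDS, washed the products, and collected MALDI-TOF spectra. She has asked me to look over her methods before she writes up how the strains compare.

My main concern is that nothing shows how much of the newcomer's LPS was split. Success with the older strains cannot answer that, as a close relative may take something like fourfold more acid, SDS and time. Even an excellent spectrum could come from a small, atypical share of the lipid A, with the remainder still attached and unseen. Evidence on how common this is remains sparse, so she should test her own material.

I would ask her to repeat the treatment on a small scale beside a strain known to cleave. She should silver-stain a gel carrying matched amounts from before and after heating, plus a one-tenth load of unheated LPS. If the heated ladder is weaker than that light lane, her preparation stands.

If it persists, she should move to 2% acid and 2% SDS, then to 4% of each if needed, withdrawing gel samples every hour for four hours. The least severe treatment that erases the ladder becomes the recipe for that strain alone. She should then corroborate its spectrum using a fresh LPS preparation held at 100°C in 1 M acetic acid for 1.5 to 4 hours. Missing phosphate or acyl groups must be considered as possible acid damage before she attributes them to the strain.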